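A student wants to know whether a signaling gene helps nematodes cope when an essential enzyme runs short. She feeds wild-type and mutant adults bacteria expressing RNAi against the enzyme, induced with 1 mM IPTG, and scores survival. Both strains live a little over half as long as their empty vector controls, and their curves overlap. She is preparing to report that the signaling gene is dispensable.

Question 1: Does her conclusion follow?

Not yet. Severe knockdown may overwhelm any protection, killing worms equally fast with or without the gene.

Question 2: What should she change?

She should titrate induction, trying 0.1, 0.25 and 1 mM IPTG, and compare the strains where wild type loses only about 15–20% of its lifespan. No single concentration suits every clone.

Question 3: What would indicate protection?

Under that partial knockdown, the mutant would lose a larger fraction of its empty vector lifespan than wild type does.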